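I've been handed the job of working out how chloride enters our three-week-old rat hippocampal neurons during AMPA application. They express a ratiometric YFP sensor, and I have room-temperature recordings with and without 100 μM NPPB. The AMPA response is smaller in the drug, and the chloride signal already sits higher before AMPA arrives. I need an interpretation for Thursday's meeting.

Ordinarily I'd call the higher baseline acid quenching and normalize it away, but that assumes a blocker cannot raise chloride. It can if it depolarizes the neuron while other routes stay open. Equilibrium chloride follows [Cl]out × 10^(Vm/59), so just 10 mV adds about half.

My priority is therefore to repeat NPPB alone, in tetrodotoxin with matched vehicle, after swapping chloride for gluconate until about 8 mM remains. I'll give it four minutes. If the rise goes, I'll favor influx. If it stays, I'll pursue pH or optics. I want a pH indicator either way, since gluconate substitution can move pH.

Next I need current-clamp recordings with NPPB, AMPA and the combination. Does NPPB depolarize, and does AMPA still reach the same voltage? Gramicidin patches will tell me whether the treated cells sit positive to chloride reversal, as influx requires.

On Thursday I'll show the shift separately and measure peaks from the settled baseline. I'll call depolarization an unproven explanation until I've tried the drug with voltage held fixed.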